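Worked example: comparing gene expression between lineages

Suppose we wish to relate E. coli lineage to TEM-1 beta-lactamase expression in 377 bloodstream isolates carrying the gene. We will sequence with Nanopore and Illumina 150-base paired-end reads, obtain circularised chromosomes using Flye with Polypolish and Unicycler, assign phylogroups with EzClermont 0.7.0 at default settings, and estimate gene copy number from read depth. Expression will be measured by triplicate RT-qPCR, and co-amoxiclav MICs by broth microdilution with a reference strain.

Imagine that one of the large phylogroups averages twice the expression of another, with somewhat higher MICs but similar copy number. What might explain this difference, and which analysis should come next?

Similar copy number points to more transcript per gene copy, and extra TEM-1 would plausibly raise MICs by titrating clavulanate. Could mistyping create the gap, given that EzClermont uses only a few markers? Those markers track the major phylogroups well, and complete assemblies make them easy to read. Occasional errors would also tend to blur differences: exchanging 5% of two equal groups reduces a twofold ratio only to about 1.9. The lineage comparison stands.

The leading explanation is that the lineages carry different blaTEM-1 promoters, such as weak P3 and stronger Pa/Pb, with host background possibly contributing. Next, extract the promoter sequences and model log expression against promoter, copy number and phylogroup, accounting for relatedness, to see whether a lineage effect remains.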